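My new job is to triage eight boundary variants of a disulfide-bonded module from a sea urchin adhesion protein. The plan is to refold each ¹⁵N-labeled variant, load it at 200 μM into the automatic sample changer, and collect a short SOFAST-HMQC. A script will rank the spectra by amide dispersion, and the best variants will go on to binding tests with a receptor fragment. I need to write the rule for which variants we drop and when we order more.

Most people would first drop every variant whose peaks huddle in the random-coil region. But the script can only score visible peaks. In HSQC spectra, refolded TGM-D1 looks mostly like random coil, yet at 20 μM in 10 mM CHAPS it shows many dispersed peaks and about the right total. The likely reason is that slowly tumbling aggregates leave only flexible segments visible, though CHAPS could be stabilizing a marginal fold. SOFAST-HMQC also loses broad signals, so I'll start with the same treatment and check whether it helps these modules.

The most important change is a second pass before any rejection.

1. I'll dilute each low scorer to about 20 μM and step CHAPS up to 10 mM. I need both changes, because their separate effects haven't been worked out.
2. I'll record again with far more scans. Tenfold dilution takes about a hundred times as many to give an unchanged peak the same signal-to-noise ratio, so the short run won't do.
3. I'll look for new dispersed peaks and compare the total with the sequence, allowing a few intense central peaks. Recovery earns a variant its place, without telling me why it first looked poor.
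4. For each recovered variant, I'll split a detergent-free 20 μM sample, add 10 mM CHAPS to one half, and give both the same long acquisition. That checks whether the fold is also evident without detergent.
5. I'll test binding without CHAPS by adding 1.2 equivalents of unlabeled variant to ¹⁵N-labeled receptor, measuring both shifts and intensity losses. TGM-D1 weakens or erases most backbone peaks of labeled TβRI this way, although labeled TGM-D1 in CHAPS shows no significant response to TβRI. I'll include a nonbinding domain and remember that nonspecific sticking can remove peaks too.

Only variants that remain clustered on the second pass will go back for disulfide checks, new refolding conditions or new boundaries.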